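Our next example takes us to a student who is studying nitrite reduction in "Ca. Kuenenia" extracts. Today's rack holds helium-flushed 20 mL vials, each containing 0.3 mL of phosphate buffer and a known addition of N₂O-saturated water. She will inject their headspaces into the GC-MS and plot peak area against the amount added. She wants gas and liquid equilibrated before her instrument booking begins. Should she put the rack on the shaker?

You will remember when shaking is suspect: while anammox extract is reducing nitrite with ascorbate and phenazine. Limited evidence says that it lowers activity there, so we let those reactions stand for hours under a large headspace. But look at what her vials contain. They hold buffer and a stable gas, with no enzyme and no reaction to slow down. Agitation simply brings them to the same equilibrium sooner. So yes, she should shake them, keep them all at the temperature of her eventual samples, and run her calibration as usual.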